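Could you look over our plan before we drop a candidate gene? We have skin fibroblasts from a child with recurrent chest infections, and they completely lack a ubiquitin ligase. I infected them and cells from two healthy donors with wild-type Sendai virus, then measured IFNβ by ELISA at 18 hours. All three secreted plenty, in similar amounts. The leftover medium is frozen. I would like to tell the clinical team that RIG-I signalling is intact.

One Sendai challenge is the customary test, but it can miss a partial defect. Wild-type virus can induce full interferon even when a contributing protein is absent, so keep your candidate for now.

1. Thaw the medium and assay IL-6 and IFNα. NF-κB can fail while interferon holds up, so follow any IL-6 deficit with IκBα transcripts.
2. Most importantly, challenge patient and donor cells in parallel with wild-type Sendai, an established strain lacking the C or V interferon antagonist, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Match the Sendai doses and harvest times.
3. Examine IRF7 phosphorylation and early IFNα induction alongside IRF3, which may dimerise normally despite a defect.
4. If a stimulus exposes a deficit, restore the ligase and repeat that challenge. Rescue matters particularly because your donors differ at many genes.

This masking is known from one adaptor in mouse fibroblasts, so the panel must establish whether it applies here. Tell the clinicians that IFNβ was unchanged with this virus and dose at 18 hours, and that a RIG-I defect remains possible.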